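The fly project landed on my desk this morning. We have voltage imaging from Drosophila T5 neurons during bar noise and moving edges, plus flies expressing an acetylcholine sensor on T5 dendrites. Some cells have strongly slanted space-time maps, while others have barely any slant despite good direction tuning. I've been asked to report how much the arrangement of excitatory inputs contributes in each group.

A quick report would wrongly treat little slant as little contribution. Slant reveals timing gradients, but equally fast inputs can generate nearly as much selectivity through different widths, orientations or surrounds. Summation in T5 can hide those differences, so mapping the inputs has to be my central experiment.

I'll image the smallest separable release sites and confirm they're untuned. I'll run independent black or white bars, narrower than their centers, at several orientations until split halves match. From onset averages in 20 ms bins, I'll extract central kinetics, half-maximum width at peak, elongation and surrounds. Then I'll regress each against position along the preferred axis, grouping by cell and fly.

If the summed fits predict unseen motion at several speeds, I'll make each property uniform in turn. My answer is the resulting drop in ΣR(θ)cos(θ)/ΣR(θ), for peak response R at angle θ from preferred.

Models show this is possible, without showing that flies use it. I'll test whether planted gradients survive my noise, and leave inhibition open.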